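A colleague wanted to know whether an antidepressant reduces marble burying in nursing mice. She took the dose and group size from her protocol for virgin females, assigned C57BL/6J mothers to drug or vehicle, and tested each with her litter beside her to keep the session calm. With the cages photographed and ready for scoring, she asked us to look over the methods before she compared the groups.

The experiment needs repeating with the litters removed. A C57BL/6J dam with her pups buries only about one marble in 20, whereas a nonlactating mouse often buries around half. Even an effective drug has almost nothing to reduce, so a null result would be uninformative. This floor appears in both home and novel cages.

The borrowed dose also needs reconsidering. Repeated low-dose citalopram can return separated dams to near the floor while leaving nulliparous females unaffected. Both dose and baseline should come from lactating animals.

We recommend this procedure.

1. Equalize litters and fix the test day, for example six pups on postpartum day 10.
2. Put each dam alone on 5 cm of sawdust. Keep her pups warm in another room, beyond the reach of their ultrasonic calls.
3. Wait 30 minutes, add 20 marbles, and after 20 minutes count those at least two-thirds covered. Keep separation time identical.
4. Pilot this in untreated dams, with and without pups. The gap between the means approximates the largest available decrease. For 80% power, allow about 16 × (SD / expected difference)² dams per group.
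5. Run the drug comparison in separated dams. For citalopram, a starting regimen is 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing.
6. Confirm that vehicle counts are well above the floor. Check sedation by rotarod and activity within each reproductive state, since dams normally move less.
7. To claim altered responsiveness in mothers, add nulliparous groups and test the state-by-drug interaction. Dams whose litters were removed at birth control for pregnancy, but cannot distinguish lactation from pup contact.

The report should call the outcome burying during pup separation, which may differ from baseline anxiety. The supporting evidence is limited to healthy dams of one strain, so the pilot matters. If the litters must stay, she needs another primary outcome.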